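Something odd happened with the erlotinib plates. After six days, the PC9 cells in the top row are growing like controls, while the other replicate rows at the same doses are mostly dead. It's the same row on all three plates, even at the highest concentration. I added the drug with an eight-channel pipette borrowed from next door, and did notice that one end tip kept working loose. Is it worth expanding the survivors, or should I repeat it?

Repeat it, and don't expand the survivors. The loose tip almost certainly left that row with little or no erlotinib. Real resistance wouldn't pick the same row on three plates, and PC9 persisters would be sparse and slow growing at six days.

Use a pipette you trust, with tips made for it, and check that all eight channels draw to the same height before each addition. It helps to prepare the drug at 2× in medium and add 100 µl to 100 µl, because a missed delivery is then obvious. Keep DMSO matched throughout and fill the outer wells with PBS, since the top row is also prone to evaporation. Tell next door about that channel too, as it may need a new seal.

If you'd like confirmation, give a few surviving wells fresh 1 µM erlotinib with a single-channel pipette, leaving a few untreated. Split them first if they're confluent. They should arrest and largely die within about three days, and would only be worth keeping if they carried on growing.

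The other rows are still usable as preliminary data if they agree with each other. Exclude the whole top row on all three plates and record the pipetting fault as the reason.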